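No signal, so no binding: that would be my mistake with aptamer sensors. These DNA strands report a target by changing shape, and at some temperatures they bind it silently, probably because their starting shape has shifted.

RNA-making enzymes can be misjudged too. Screened in the alkaline buffer devised for the standard enzyme, those preferring mild acidity look weak. Both times, a poor fit to the test conditions passes for a lack of ability.

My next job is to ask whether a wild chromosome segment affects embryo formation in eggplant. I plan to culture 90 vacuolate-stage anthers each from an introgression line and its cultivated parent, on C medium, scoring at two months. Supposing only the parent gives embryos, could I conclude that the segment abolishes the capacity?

I too would be judging unlike candidates under a single condition, which can hide what the worse-suited one can do. My genotypes correspond to the enzymes, and C to their buffer. I could claim failure on C, but no more.

Unlike temperature or pH, my alternative changes several things together, and why it works is unknown. Still, some eggplants that only callus on C give direct embryos within a month on half-strength MS, 1.5% sucrose and 2 mg/L zeatin riboside. I'll put both genotypes on both media, in three replicates of 15 anthers, counting callus and embryos separately. Microspore embryos from the introgression line on either medium would show that the capacity survives.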